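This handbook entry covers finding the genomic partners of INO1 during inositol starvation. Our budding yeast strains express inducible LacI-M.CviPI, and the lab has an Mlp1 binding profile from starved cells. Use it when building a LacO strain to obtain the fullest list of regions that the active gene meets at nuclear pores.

1. Place 256 repeats 7–9 kb from the gene's Mlp1 peak, with no nearer peak on either side. This choice matters most. Inserting within about 3 kb can lose most distant contacts, probably because anchored chromatin barely roams.
2. Induce weakly for about two hours, tuning local methylation against a no-array strain, because untargeted enzyme adds background.
3. Pull down methylated DNA, sequence it, and score nucleosome-depleted regions, because fixed windows dilute gains. Require log2 fold change above 0.7 and adjusted P below 0.05. Distant means beyond 30 kb or interchromosomal.
4. Log the anchor distance with each total, because only similarly placed arrays are comparable.
5. Move any close array past 6 kb before believing a low total, because strong nearby labeling does not establish reach. Our spacing is provisional, so try a second site when in doubt.
6. Check partners for Mlp1 enrichment and for loss after deleting MLP1 and MLP2, to establish pore involvement. Validate chosen pairs with targeted 3C, since genome-wide ligation assays usually overlook them.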